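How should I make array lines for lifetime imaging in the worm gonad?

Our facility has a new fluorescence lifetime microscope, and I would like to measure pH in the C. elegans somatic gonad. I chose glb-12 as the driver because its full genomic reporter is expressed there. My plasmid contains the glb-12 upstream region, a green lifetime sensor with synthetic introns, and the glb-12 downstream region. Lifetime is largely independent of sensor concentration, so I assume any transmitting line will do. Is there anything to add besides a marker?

Co-inject short PCR products carrying the native introns of glb-12. Its flanking regions give somatic gonad expression only when those introns are present. The genomic reporter had them, but your plasmid has only synthetic introns, which support general expression without replacing tissue-specific regulatory elements. Lifetime imaging tolerates differences in sensor level, but it still needs sensor in the right cells. Otherwise, you may end up fitting autofluorescence or light from neighboring tissue.

1. Look at the map of the genomic reporter and confirm which parts of the gene your plasmid lacks.
2. Using genomic DNA as the template, amplify intron 1, introns 2 and 3 as one piece, and intron 4. Purify all three products.
3. Prepare a mix containing 50 ng/µL sensor construct, 2–6 ng/µL of each product and 2.5 ng/µL myo-2p::mCherry. If you top up with carrier, include the products in your DNA total.
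4. Establish several independent lines, plus control lines from a mix without the products. Any calibration construct that uses the same flanks and lacks the native introns needs the products too.
5. Image at least ten animals from several lines next to the controls and the genomic reporter. Judge the somatic gonad itself, because a glowing head tells you nothing about it.
6. Collect lifetimes only from animals with clear expression there, since arrays are mosaic even within a good line.

The likely explanation is that injected DNA assembles into one array, bringing intronic enhancers near the promoter. That mechanism is unproven, the responsible intron is unknown, and the gain has not been quantified, so the controls are worth making.

Experience with this fix also comes from linear PCR constructs. If your circular plasmid expresses poorly, amplify the cassette and inject it in linear form with the fragments, or build the introns into the plasmid. Should you move to single-copy insertion, they must be inside the insert.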